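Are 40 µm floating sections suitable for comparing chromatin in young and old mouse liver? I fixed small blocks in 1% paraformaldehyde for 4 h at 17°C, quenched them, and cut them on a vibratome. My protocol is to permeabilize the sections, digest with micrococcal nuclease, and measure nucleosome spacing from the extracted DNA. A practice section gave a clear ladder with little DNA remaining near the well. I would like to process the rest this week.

Yes, carry on at 40 µm. Thickness becomes a concern when intact sections are digested with MboI for Hi-C. That enzyme works poorly in fixed liver above about 10 µm, so such experiments call for 8–10 µm sections, however good a nucleosome ladder looks.

Your measurement uses micrococcal nuclease, which digests lightly fixed liver well at your thickness. Your practice gel therefore tests the very reaction you depend on, and the scarcity of uncut DNA shows that most of the chromatin was accessible. Recutting would add work and give you less material per section.

Proceed as you normally would. Use similar amounts of tissue from each animal, run a short enzyme titration, and stop the reactions with EDTA or EGTA. Reverse the crosslinks, purify the DNA, and run it beside a size marker. Plot band size against nucleosome number and take the slope as the repeat length. Compare the age groups at similar extents of digestion, since the nuclease trims fragments as the reaction continues.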